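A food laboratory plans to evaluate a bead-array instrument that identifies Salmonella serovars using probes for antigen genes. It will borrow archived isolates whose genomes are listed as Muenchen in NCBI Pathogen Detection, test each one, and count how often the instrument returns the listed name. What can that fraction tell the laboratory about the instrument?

Each listed name is the output of a SeqSero2 run on sequence data. A conflict can therefore originate in that output as well as in the instrument.

Let d be the fraction of labels that change on local retyping. Let a be the instrument's conflict rate with stored labels among those isolates, and b its rate among the rest. The total conflict rate is then

C = da + (1 − d)b.

For stored Muenchen retyped from assemblies, d is roughly 0.05, with Valdosta the usual alternative. An instrument that perfectly matched local SeqSero2 would have a = 1 and b = 0, and would still appear wrong about 5% of the time.

C alone cannot separate the terms, so rerun SeqSero2 on the panel's reads and assemblies and measure d directly. Before changing any label, rule out likely mixtures and compare antigen gene and genome trees containing references for both serovars. Whether local calls better match antisera remains to be shown. Report agreement with the local calls, and list the disputed isolates separately.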